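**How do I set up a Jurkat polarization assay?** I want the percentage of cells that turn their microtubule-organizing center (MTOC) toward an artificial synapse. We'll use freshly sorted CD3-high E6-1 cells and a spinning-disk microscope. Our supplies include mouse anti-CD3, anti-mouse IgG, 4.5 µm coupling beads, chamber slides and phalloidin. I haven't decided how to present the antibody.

**Best answer:** People will warn you that Jurkat cultures lose CD3, but your sort deals with that. Think instead about whether your stimulus could fit inside the responding cell. Anything swallowed may land near an organelle with no surface contact remaining. With beads, you could count those cells as polarized and get too high a percentage.

Jurkat cells can be very good at engulfing anti-CD3 beads, so present the antibody on the slides. Coat them with 25 µg/ml anti-mouse IgG for an hour at 37°C. Keep cells on ice with 1 µg/ml anti-CD3 for 20 minutes, transfer them to the chambers for 15 minutes at 37°C, and fix in warm 4% paraformaldehyde. Stain with phalloidin and rabbit anti-tubulin, because an anti-mouse secondary would bind your stimulus.

Take stacks of random fields at 0.2 µm steps and score every cell, at least 70 per condition. A positive has its MTOC centered and at the glass in both xz and yz views.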